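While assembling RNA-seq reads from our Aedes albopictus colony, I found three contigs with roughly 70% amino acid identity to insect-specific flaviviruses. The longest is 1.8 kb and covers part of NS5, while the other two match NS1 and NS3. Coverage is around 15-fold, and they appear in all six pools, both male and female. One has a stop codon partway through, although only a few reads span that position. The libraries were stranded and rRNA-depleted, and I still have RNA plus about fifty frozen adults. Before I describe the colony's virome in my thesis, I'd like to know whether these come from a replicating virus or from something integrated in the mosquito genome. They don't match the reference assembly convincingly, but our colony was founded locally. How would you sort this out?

My bet is that these are endogenous viral elements. Aedes albopictus carries many flavivirus-derived fragments, often transcribed, and they vary enough between populations that absence from the reference means little. Scattered contigs at modest coverage fit that well. A low-level, vertically transmitted virus is the main alternative, and would also appear in every pool.

The quickest test is PCR without reverse transcription on RNase-treated DNA from about twenty individual adults, using primers for each contig and a mosquito gene as a control. Sanger sequence the products, including across the stop codon. A confirmed stop favours an integration, while a product from cDNA but never from DNA favours a virus. Some adults may lack an insertion because these are often polymorphic. A DNA product alone isn't proof, since mosquitoes also make DNA fragments from replicating RNA viruses.

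Meanwhile, remap your reads and try extending the contigs. Ends or read mates running into mosquito or transposon sequence suggest integration, whereas a virus should extend towards a single open reading frame of about 10 kb. Search the whole assembly for the missing structural genes, and check strandedness. A replicating flavivirus gives mostly positive-sense reads, while integrated fragments are often transcribed antisense.

If it remains unclear, sequence small RNAs, provided your extraction retained them. Replication usually gives 21 nt siRNAs from both strands, whereas integrations typically give mostly antisense piRNAs of 24 to 30 nt with a first-position uridine bias. The firmest proof of integration is a host junction, recovered by inverse PCR or long reads and confirmed by ordinary PCR. Keep the remaining adults at −80 °C for this, or for passaging homogenate on C6/36 cells to look for rising viral RNA.

Judge each contig separately, since a colony can have both. In the thesis, call those that amplify from DNA "putative endogenous flaviviral elements" until you have a junction.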